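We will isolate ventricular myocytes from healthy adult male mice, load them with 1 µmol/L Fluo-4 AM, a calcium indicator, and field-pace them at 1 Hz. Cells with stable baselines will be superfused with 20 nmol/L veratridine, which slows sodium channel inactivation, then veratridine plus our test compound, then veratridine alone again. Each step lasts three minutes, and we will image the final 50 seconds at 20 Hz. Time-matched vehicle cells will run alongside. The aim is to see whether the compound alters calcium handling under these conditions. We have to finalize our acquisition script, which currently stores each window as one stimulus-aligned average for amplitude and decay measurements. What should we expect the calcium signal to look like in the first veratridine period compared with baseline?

Veratridine keeps some sodium channels open, adding late inward current and raising intracellular sodium. That weakens calcium extrusion through the sodium-calcium exchanger, so more calcium enters the sarcoplasmic reticulum. Because three sodium ions exchange for each calcium ion, a 10 percent sodium rise shifts the equilibrium calcium level by about a third. The simplest expectation is therefore a larger transient, possibly with a slower tail and higher diastolic signal.

Twenty nanomolar is a low dose, but veratridine binds preferentially to open channels, and 130 beats precede imaging. A modest effect is plausible and may still be developing. Late current can also prolong or interrupt repolarization, while fuller stores favor spontaneous release. Some cells could consequently show shoulders, second peaks or waves between stimuli, varying from beat to beat.

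Those events would reach the camera but would not survive the script. An extra release as large as a normal transient, occurring at a different delay in five of fifty beats, becomes a few bumps of about 2 percent in the average. Events clustered during the decline merge into what looks like slow calcium removal. A compound that suppressed them could then appear to accelerate reuptake, or to do nothing, and the saved data could not resolve the difference.

Sampling at 20 Hz will blunt the peak somewhat, but it is adequate for decays and secondary events lasting hundreds of milliseconds. Bleaching, dye loss and rundown are reasonably covered by the vehicle cells and the return to veratridine alone. Neither sampling nor drift requires a redesign.

Expect modestly larger, probably longer transients, with a credible risk of intermittent extra calcium rises in some cells. Their frequency at this dose is uncertain, but averaging would almost certainly disguise them. Change the script to save each full 50-second trace with stimulus times, and score irregular events separately before averaging the regular beats for amplitude and decay.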